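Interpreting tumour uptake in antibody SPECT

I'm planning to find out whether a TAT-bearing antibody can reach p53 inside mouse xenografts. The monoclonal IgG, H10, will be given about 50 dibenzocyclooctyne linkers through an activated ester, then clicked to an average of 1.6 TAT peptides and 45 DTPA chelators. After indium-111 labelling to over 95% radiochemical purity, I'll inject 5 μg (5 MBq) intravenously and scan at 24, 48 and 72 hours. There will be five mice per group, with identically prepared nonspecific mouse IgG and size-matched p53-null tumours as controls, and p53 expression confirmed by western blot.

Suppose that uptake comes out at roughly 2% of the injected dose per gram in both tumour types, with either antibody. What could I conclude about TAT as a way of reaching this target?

Activated esters attach linkers to an antibody's amino groups, mainly on lysines, without sparing those in or near the binding sites. An IgG has roughly 80 to 90 lysines, so 50 linkers would modify more than half of them. Each removes a positive charge and adds a bulky hydrophobic group, and 45 DTPA chelators then add a large negative charge. Imaging antibodies usually carry only a few chelators, because heavy substitution tends to damage antigen binding and speed clearance into the liver and spleen.

At your loading, H10 is likely to lose much of its binding to p53 and to leave the blood before much can enter the tumour. The negative charge could also work against the one or two cationic TAT peptides. Radiochemical purity above 95% only tells you that the indium is attached, and the western blot only confirms that the target is present.

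You could therefore conclude that this conjugate gave no detectable p53-specific uptake, but almost nothing about TAT. A uniform 2% per gram is compatible with passive accumulation through leaky tumour vessels. Your controls cannot identify the cause, because an antibody that never reaches p53 and one that can no longer bind it would both match nonspecific IgG in both tumour types.

Before using mice, remake the conjugate with only a few linkers, aiming for one or two TAT peptides and one to three chelators. That is ample, since 1 MBq/μg needs only about one indium-111 atom per ten antibodies. Compare its p53 binding with that of unmodified H10, measure the immunoreactive fraction after labelling, and check for internalisation and p53-dependent retention in cells. Then include blood, liver and spleen measurements in the animal study. If a conjugate that binds and circulates well still shows no selectivity, inadequate delivery by TAT becomes a serious explanation.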